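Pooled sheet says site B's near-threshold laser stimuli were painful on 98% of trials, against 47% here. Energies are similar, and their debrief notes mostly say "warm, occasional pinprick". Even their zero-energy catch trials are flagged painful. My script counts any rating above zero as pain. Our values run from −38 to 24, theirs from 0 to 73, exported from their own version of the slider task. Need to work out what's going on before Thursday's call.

My best bet is a scale mismatch. Our slider is signed, with zero as pain threshold, while theirs probably runs from 0 to 100, so my script counts almost any response as pain. The catch trials and debrief notes both point to coding.

- Their threshold may be at 50. Subtracting 50 gives −50 to 23, close to our range, though that isn't proof.
- Their zero may mean "no sensation", with pain starting at another anchor. I'd then classify using that anchor.
- Their export may hold raw slider position or a default value for unanswered trials, which would need converting or marking as missing.

The quickest check is to plot their ratings by energy. Catch trials near the bottom and real stimuli straddling 50 would support the first explanation, while a pile at one exact value would suggest a default.

Today I'll ask for a slider screenshot, the participant instructions and a dummy export with responses at both ends, at the pain boundary and untouched. Then I'll recode by site, keeping the raw values, and confirm that catch trials come out non-painful.

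If their scale has no pain boundary, I'll analyse the sites separately rather than pick a cutoff that matches our 47%. For Thursday, I'll flag the 98% as a probable coding error.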